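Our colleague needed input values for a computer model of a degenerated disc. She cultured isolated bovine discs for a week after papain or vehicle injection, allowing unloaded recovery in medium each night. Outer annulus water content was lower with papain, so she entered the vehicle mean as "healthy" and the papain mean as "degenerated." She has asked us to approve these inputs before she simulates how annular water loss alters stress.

The "healthy" input needs verifying first. Cultured control outer annulus can become wetter than native tissue, while papain samples remain close to native. Her simulation could therefore describe a water loss that never happened.

She should repeat the culture, randomizing each animal's discs among day 0 sampling, vehicle and papain. The day 0 value should define healthy hydration, and only a papain deficit below it should be modeled as water loss. Since not every laboratory sees this swelling, she should also calculate vehicle minus day 0 to check her own system.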